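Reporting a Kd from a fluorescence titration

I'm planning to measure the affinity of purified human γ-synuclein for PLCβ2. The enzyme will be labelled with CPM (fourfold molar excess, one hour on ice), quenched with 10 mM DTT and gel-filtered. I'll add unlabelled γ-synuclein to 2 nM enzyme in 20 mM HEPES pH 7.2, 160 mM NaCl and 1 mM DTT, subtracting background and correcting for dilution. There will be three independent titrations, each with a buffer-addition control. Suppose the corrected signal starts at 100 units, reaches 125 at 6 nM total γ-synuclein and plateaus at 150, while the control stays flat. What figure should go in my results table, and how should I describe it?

CPM fluorescence responds to the dye's surroundings and to how much labelled enzyme is in the beam. Without an interaction, unlabelled γ-synuclein should leave the corrected signal near 100, unless it changes one of these by another route.

One possibility is that γ-synuclein binds the dye itself. To explain this curve, however, a largely disordered protein with no preformed pocket would need nanomolar affinity for a small coumarin. Nonspecific contacts of this kind are usually micromolar or weaker and would give a slight, unsaturated drift here. Quenching and gel filtration also leave little free dye to contribute. Another possibility is that added protein keeps enzyme off the cuvette walls. The flat control argues against ongoing loss, and a few nanomolar γ-synuclein is unlikely to release enough adsorbed enzyme to raise the signal by half.

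The distinction between total and free ligand does need a small correction. A signal of 125 is halfway to the plateau, so for one-to-one binding, 1 nM of the 2 nM enzyme is occupied. Free γ-synuclein is then 6 − 1 = 5 nM, and Kd = (1 × 5)/1 = 5 nM. The enzyme concentration is low enough for the curve to report affinity.

The table should give about 5 nM, described as the apparent Kd of γ-synuclein for CPM-labelled PLCβ2 by fluorescence titration, assuming one-to-one binding. Each titration should be fitted with the quadratic binding equation, and the mean and standard deviation reported with the buffer and temperature.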